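EDS coupling reduces dissipation in fast hydration switches

In 1–10 ps alchemical switches that couple and decouple small molecules in water, enveloping distribution sampling (EDS) with a negative smoothness parameter almost always dissipates less work, averaged over both directions, than linear coupling with the same soft-core interactions. Staying with the usual linear coupling can add roughly 2 kJ/mol of free-energy error, or up to about 10 kJ/mol with less well-tuned soft-core settings. The saving comes mainly from creating the solute's cavity, which opens earlier and more gradually with EDS.

EDS blends end states A and B as U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)], with smoothness parameter s, energy offset E and λ running from 0 to 1. Negative s pulls ΔU = U_B−U_A toward E. The likely explanation for the lower dissipation is feedback, with repulsion strengthening when water lingers inside the solute. However, EDS also changes the average pace of coupling, which could account for much of the gain. Its advantage over an optimized or staged schedule is unproven, but it beats linear coupling either way.

For fast hydration switches, use EDS by default. Set E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), where μ and σ are the mean and standard deviation of ΔU in each end state. The offset shifts state B, so add E(1) back to the estimated A-to-B free energy. A custom integrator is a workable implementation. Start with α = −10, which works in simple model systems but is not necessarily optimal. Keep soft-core Lennard-Jones and electrostatic interactions. The AMBER18 form, with its own α = 0.5 and β = 12 Å², is a workable choice.

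Expect the most benefit for bulky solutes, and less for small polar ones or dipole inversion. Both methods remain unreliable at 1–3 ps, with root-mean-square errors above 20 kJ/mol at 1 ps, but approach 4 kJ/mol accuracy for most solutes at 5 ps. By 10 ps, both match equilibrium results, and EDS offers no clear gain in equilibrium hydration windows. The switching advantage extends to some oscillator and Ising models with uneven or abrupt transitions, but not to ordinary harmonic wells of equal stiffness.

Elsewhere, including protein–ligand binding, the benefit is unproven, so check first. Run 50–100 switches each way with EDS and with your usual protocol, using the same snapshots, soft-core settings and switching time. Compare the dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, with bootstrap errors. If EDS is clearly lower and its forward and sign-reversed backward work distributions overlap, adopt it. Otherwise, keep your usual protocol, with switches long enough to give overlap.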